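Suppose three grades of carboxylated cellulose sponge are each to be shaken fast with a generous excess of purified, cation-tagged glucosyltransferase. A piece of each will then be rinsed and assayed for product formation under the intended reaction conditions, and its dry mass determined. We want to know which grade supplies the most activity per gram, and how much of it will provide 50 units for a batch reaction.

Begin with what produces the signal. A rinsed piece of dry mass m holds b milligrams of enzyme per gram. If the starting enzyme has specific activity a₀ and the bound enzyme has effectiveness η, the piece shows an activity of

A_obs = m × b × a₀ × η.

Dividing by mass gives q = A_obs/m = b × a₀ × η.

Trouble arises when b and η are wanted separately and b is inferred from activity lost from the loading liquid. With these enzymes and supports, heavily loaded and rapidly shaken, that inference makes b about twice, and η about half, what a protein balance gives. Reporting either would call for protein measurements as well.

Here, however, q comes straight from a rate and a weight. No figure for loss from solution enters it, so whatever happens to the unbound enzyme cannot distort the calculation. The mass required follows from setting mass times q equal to the target activity.

Activity assays and weighing are enough. Choose the grade with the highest q, in units per gram, and use the equivalent of 50/q grams dry mass.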